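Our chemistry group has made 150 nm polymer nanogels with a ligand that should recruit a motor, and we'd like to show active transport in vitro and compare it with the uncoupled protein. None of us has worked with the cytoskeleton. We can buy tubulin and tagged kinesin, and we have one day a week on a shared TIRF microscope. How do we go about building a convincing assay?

I'd use a single-molecule TIRF assay on immobilized microtubules, getting the motor working alone before adding nanogels. Buy a fluorescent, constitutively active kinesin-1 dimer, such as K560-GFP, with a tag that binds your ligand. Full-length kinesin is autoinhibited, and isolated motor domains won't walk.

- Polymerize tubulin at 2 to 5 mg/mL, including about 5% each of biotinylated and fluorescent tubulin, in BRB80 buffer with 1 mM GTP for 30 minutes at 37 °C. Stabilize with 20 µM taxol and store at room temperature, since cold depolymerizes microtubules.
- Attach them through neutravidin to biotin-PEG coverslips in double-sided tape chambers.
- Image 0.1 to 1 nM motor in BRB80 with 1 mM ATP, 10 µM taxol, 0.5 mg/mL casein and an oxygen scavenger, at 5 to 10 frames per second. Expect roughly 0.5 to 0.8 µm/s and 1 µm runs.
- Preincubate differently coloured nanogels with motor for 15 minutes, titrating the ratio. Multiple motors usually lengthen runs.

Convincing transport means directional, colocalized movement that disappears without ligand, without motor, or with AMP-PNP replacing ATP. Compare speeds and run lengths from kymographs, using a few hundred runs over three days with free motor measured each day. Even a single motor may run somewhat farther with a nanogel, because slowly diffusing cargo gives it longer to rebind after detaching. Check GFP brightness before attributing longer runs to multiple motors.

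If nanogels stick to the glass, add Pluronic F-127. An afternoon with a local motor lab will save several microscope days.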